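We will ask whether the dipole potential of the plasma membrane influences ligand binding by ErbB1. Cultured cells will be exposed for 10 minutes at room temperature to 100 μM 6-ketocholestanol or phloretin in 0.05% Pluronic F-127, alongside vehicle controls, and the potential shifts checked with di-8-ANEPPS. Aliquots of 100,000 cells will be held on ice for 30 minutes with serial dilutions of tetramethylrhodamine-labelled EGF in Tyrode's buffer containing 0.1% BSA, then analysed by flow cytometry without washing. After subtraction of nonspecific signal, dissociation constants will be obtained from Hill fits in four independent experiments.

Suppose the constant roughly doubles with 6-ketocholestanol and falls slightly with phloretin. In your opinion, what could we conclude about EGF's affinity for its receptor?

I would first consider whether the rhodamine senses the potential. The dipole field is confined to roughly a nanometre at the lipid interface, whereas EGF binds on the ectodomain, several nanometres away. The same conjugate is used throughout and nonspecific binding is subtracted, so a label-driven twofold change is unlikely.

Ligand depletion could affect the absolute values. At roughly 100,000 to a million receptors per cell, your aliquot contains 0.2–2 nM sites in 100 μl, comparable to a nanomolar constant. With equal receptor numbers, however, this compresses a difference rather than creating one. Likewise, binding on ice may take tens of minutes at the lowest concentrations, so your constants may partly reflect association rate. One longer incubation in a larger volume would check both.

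Provided the binding plateaus are similar and di-8-ANEPPS confirms the shifts, you could reasonably conclude that 6-ketocholestanol roughly halves EGF's apparent affinity, consistent with a raised dipole potential weakening binding, probably through receptor conformation or clustering. The small opposite change with phloretin supports that direction if it exceeds experimental scatter. I would report these as apparent constants for labelled EGF on ice.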